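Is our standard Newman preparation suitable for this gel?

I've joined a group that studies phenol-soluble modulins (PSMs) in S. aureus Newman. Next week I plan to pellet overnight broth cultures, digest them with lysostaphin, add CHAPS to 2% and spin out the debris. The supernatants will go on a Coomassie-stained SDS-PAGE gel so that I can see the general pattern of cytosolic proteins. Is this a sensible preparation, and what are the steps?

Best answer: Yes, it is. The time to avoid that preparation is when you are quantifying surface PSMs. In overnight Newman cultures it recovers less PSMα3, and less combined PSMα1 and δ-toxin, than washing intact cells, so it can't be reported as a PSM total. You are after a qualitative picture of cytosolic proteins, which doesn't depend on PSM recovery. A wash would leave the proteins you want inside the cells.

1. Measure the optical density of each culture and harvest matching amounts of cells. Spinning about 5 ml at 2,300g for 20 minutes is adequate.
2. Discard the medium and resuspend each pellet in a small, equal volume of your lab's lysostaphin buffer.
3. Add lysostaphin at the supplier's recommended concentration and incubate at 37 °C until the suspension becomes noticeably clearer. If released DNA makes it stringy, treat it with DNase and the magnesium that enzyme needs.
4. Bring the sample to 2% CHAPS and mix thoroughly.
5. Centrifuge at 20,400g for 5 minutes. Move the supernatant to a fresh tube and keep it on ice.
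6. Mix an aliquot with reducing SDS sample buffer and heat it as that buffer's instructions direct.
7. Load equal cell equivalents beside a molecular weight marker. Include a lane containing only buffer and the added enzymes, so that you can recognise their bands. On a first attempt, two different loadings will help you get a readable lane.
8. Run the gel, stain with Coomassie and destain.

You should see many bands over a broad size range. The extract will include some envelope proteins as well as cytosolic ones, so "cleared cell lysate" is the accurate label for your figure.

Opening the cells is just what this experiment requires. Go ahead with lysostaphin and run the cleared lysates.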